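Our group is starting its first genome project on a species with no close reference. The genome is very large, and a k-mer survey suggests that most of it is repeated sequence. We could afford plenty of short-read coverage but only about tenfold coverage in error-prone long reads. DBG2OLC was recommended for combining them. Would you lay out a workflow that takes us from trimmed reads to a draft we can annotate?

The key decision is which short-read contigs you let DBG2OLC see. They serve as landmarks for recognising overlapping long reads. A collapsed repeat makes distant regions look adjacent, and faulty or tiny contigs are poor landmarks, so using them all can cost you both continuity and length.

First, generate contigs without scaffolding, for instance in SparseAssembler, and record the depth and length of each.

Second, graph depth against length. The longest contigs will form a stripe at single-copy depth. Trust this over your purchased coverage, since trimming removes data and reported k-mer depth is only about C × (L − k + 1)/L, where C is trimmed coverage, L is read length and k is the assembly k-mer size.

Third, select contigs exceeding about 300 bp within the stripe, initially from half to one and a half times its centre. Test a lower minimum if your specimen is heterozygous or has single-copy sex chromosomes. Do not be alarmed if only a small minority survive, holding little more than half the bases. The long reads can still contribute what you removed.

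Fourth, give DBG2OLC the selection and all long reads of at least 1 kb. Begin with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, retaining chimera removal even at your coverage.

Fifth, repeat with every contig and unchanged settings, because the evidence is too narrow to predict your gain. Then explore thresholds and parameters, judging N50 alongside total length. Each new contig set requires `LD 0` to recompute the compressed reads.

Sixth, call the consensus using the contigs from your chosen run, and polish with short reads.

Finally, remember that misjoins and duplicates can flatter the statistics. Run BUSCO and realign the short reads, expecting mostly proper pairs and single peaks for depth and insert size. Unresolved repeats may leave even a useful draft well below the estimated genome size.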